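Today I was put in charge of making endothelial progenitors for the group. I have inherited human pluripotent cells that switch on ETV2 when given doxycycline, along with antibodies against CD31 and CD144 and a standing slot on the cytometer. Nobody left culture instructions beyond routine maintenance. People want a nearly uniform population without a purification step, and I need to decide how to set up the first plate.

Purity after ETV2-only induction depends heavily on the medium. I can expect roughly a third double-positive in Advanced DMEM/F12-based medium, four fifths in mTeSR, and over 95% from dense cultures in plain DMEM/F12. Those bottles are therefore not interchangeable, and insulin supplements would cost me purity too. I will plate 1–3 million cells per well in six-well plates, confirm near confluence tomorrow, rinse, and feed plain DMEM/F12 containing 1 µg/mL doxycycline daily for 72 hours. There will be no net growth. Clones may differ, so I will verify mine by flow.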